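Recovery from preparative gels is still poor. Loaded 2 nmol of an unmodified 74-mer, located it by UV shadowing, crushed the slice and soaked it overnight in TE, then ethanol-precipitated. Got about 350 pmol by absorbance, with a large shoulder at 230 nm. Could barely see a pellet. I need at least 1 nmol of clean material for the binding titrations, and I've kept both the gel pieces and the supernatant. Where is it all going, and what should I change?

My bet is that much of it is in the ethanol supernatant, especially if you added no salt, since DNA precipitates poorly from TE alone. The rest is probably still in the gel. Also, if the 2 nmol was crude oligo, perhaps only half was full length, so 1 nmol may be beyond this batch.

Work up the two saved fractions separately, which will show you where the loss occurred:

- For the supernatant, add sodium acetate to 0.3 M based on the original aqueous volume, if it was omitted, plus 20 µg of glycogen and enough ethanol to total three volumes. Chill overnight at −20 °C and spin at 16,000 g or more for 30 minutes at 4 °C.
- For the gel, crush finely and rotate overnight at 37 °C in two to three volumes of TE containing 0.3 M sodium acetate. Repeat for a few hours with fresh buffer, spin-filter both eluates and precipitate as above.

The 230 nm shoulder is probably urea, EDTA or soluble gel material, so even 350 pmol may be an overestimate. Wash pellets twice with cold 75% ethanol, then desalt on a G-25 column or exchange into binding buffer on a 3 kDa centrifugal filter before measuring again. Aim for an A260/A230 near 2, and run a little of each fraction against a known amount of starting material on a stained gel. A faint pellet is unsurprising, as 350 pmol is only about 8 µg.

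Next time, load 4 to 5 nmol across a wide well, since 50 to 70% recovery of the full-length strand is a good result. Cut a tight slice, keep UV shadowing to a few seconds to limit damage, and elute twice with salt. If the eluate exceeds about 0.5 mL, concentrate it with butanol or the centrifugal filter before precipitating.

Should the DNA stay in the gel, electroelute it. If time is short, ordering this unmodified strand PAGE-purified with a guaranteed yield is the easiest route.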